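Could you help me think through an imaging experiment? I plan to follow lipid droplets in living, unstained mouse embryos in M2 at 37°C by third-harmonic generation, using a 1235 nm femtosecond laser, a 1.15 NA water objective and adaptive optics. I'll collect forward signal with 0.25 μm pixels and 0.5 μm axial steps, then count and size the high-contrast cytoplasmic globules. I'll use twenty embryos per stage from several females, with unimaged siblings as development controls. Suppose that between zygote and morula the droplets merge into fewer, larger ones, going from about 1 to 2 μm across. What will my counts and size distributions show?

Normal development would show that the embryos tolerated imaging, but would say nothing about whether each bright object was one droplet. A wrong result could therefore enter unnoticed at identification or segmentation.

The first possibility is that mitochondria or endoplasmic reticulum are counted as lipid. Third-harmonic generation arises at optical discontinuities, so these organelles do contribute. However, a micron-sized body of neutral lipid contrasts much more strongly with cytoplasm than thin membranes or water-rich mitochondria do, and the signal scales roughly with the square of the susceptibility difference. To distort the trend, other organelles would have to form numerous compact objects of comparable brightness. They are much more likely to give a dim background below the threshold for high-contrast globules.

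The second possibility is that the optics misreport size or number. Resolution should be roughly 0.4 μm laterally and 1 μm axially, so the sampling is adequate to distinguish 1 μm from 2 μm droplets, and adaptive optics limits deterioration with depth. Blur will slightly enlarge the smallest droplets, and some touching ones will be counted together. Larger droplets may show bright rims or caps, which should be segmented as one object. These effects shift the absolute numbers, but are unlikely to conceal a doubling in diameter, particularly if sizes are measured laterally.

The counts should therefore fall from zygote to morula, while the size distribution shifts from about 1 μm towards 2 μm, probably broadening and retaining a tail of small droplets. If total lipid volume is conserved, doubling the diameter implies roughly eightfold fewer droplets per embryo. The measured fall may be somewhat smaller because some small or crowded droplets are missed in zygotes. This pattern would be consistent with merging, and time-lapse sequences of two droplets becoming one would demonstrate it directly.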